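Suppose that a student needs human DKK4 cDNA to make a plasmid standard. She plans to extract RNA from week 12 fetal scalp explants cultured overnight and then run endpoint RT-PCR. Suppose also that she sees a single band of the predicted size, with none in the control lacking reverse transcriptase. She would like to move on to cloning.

**When does a DKK4 band mislead?**

It misleads when taken to predict native staining. Uncultured human fetal skin yields a band, yet its placodes are essentially blank by RNAscope. Cultured explants can stain, so they cannot represent native expression either.

**Does that affect this student?**

No, because she only needs the cDNA. Nothing in her project depends on where the transcript sits or how abundant it was before culture.

**What should she do next?**

She should treat the band as success, purify it, clone it and sequence the insert as usual.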